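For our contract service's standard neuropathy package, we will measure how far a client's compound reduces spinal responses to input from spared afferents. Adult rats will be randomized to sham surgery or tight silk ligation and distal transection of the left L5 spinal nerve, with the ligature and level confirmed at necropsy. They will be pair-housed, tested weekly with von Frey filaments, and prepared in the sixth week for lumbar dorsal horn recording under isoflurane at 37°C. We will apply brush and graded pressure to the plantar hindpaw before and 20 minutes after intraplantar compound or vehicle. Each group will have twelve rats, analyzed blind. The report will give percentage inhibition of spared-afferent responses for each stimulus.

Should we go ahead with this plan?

The phrase that needs support is "spared-afferent responses." Paw stimulation earns that label in this model because L5 is disconnected, leaving only its neighbors, chiefly L4, to carry the signal. That is safe in the first week or two after surgery. By the sixth week it is less certain, because the L5 ganglion cells largely survive and their axons can sprout around a ligature, cross the cut and enter the distal stump. At roughly three millimeters a day, the fastest could be reaching the paw around the time of recording.

I can't say how much functional reinnervation there would be. However, any regenerated endings would receive both the stimulus and the intraplantar compound, and they may differ from intact endings in channel expression and drug sensitivity. The reported percentage would then mix injured and spared fibers. Necropsy would not settle this, since a ligature can sit at the correct level with fine axons bridging it through scar. Persistent von Frey hypersensitivity is also compatible with either case.

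The remaining design looks sound. Isoflurane dampens dorsal horn responses, but it is present before and after dosing, and vehicle controls for drift and injection effects. Wrong-level surgery will be caught at necropsy. Systemic absorption could matter to a claim about the site of action, but the report promises only inhibition. Recording earlier would avoid regeneration, though it would give up the chronic stage that the package offers.

I would go ahead with one change: cut the left L5 dorsal root during the recording laminectomy, in shams as well, and allow about an hour for responses to stabilize before taking baselines. This also removes ongoing input from the injured ganglion, so the report should describe inhibition as measured with L5 disconnected.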